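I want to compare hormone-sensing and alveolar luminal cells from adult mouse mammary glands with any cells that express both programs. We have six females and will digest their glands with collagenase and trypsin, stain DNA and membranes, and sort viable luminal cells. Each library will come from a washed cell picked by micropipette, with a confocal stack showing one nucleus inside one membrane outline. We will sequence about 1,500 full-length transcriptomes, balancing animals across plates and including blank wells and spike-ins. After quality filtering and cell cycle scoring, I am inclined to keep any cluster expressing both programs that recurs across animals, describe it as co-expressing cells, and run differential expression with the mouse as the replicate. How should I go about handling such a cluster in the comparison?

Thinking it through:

Two cells captured together would be the usual explanation for a cluster combining hormone-sensing and alveolar programs, and recurrence across mice would not exclude it, because doublets recur too. Here, though, every library comes from an individually picked cell with one nucleus inside one membrane outline in a confocal stack. That is more direct evidence than a computational doublet score, which flags mixed profiles and could discard precisely the cells we want to study.

Free RNA is another possibility, since alveolar cells broken during digestion release abundant milk protein transcripts. Washing dilutes that material, blank wells reveal background contamination, and spike-ins help us judge its scale. Carryover should also add a little of the most abundant transcripts to many cells, rather than a broad second program to one distinct group. With animals balanced across plates, a plate artefact would be recognisable as well.

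Could digestion or proliferation create the cluster? Warm collagenase and trypsin induce immediate early and heat shock genes, but that response is unlikely to mimic coordinated expression of Esr1, Pgr and Foxa1 alongside Elf5 and milk genes. Quality filtering and cell cycle scoring already let us recognise groups driven by damage or division. Luminal cells with mixed features are also biologically plausible in the adult gland.

That leaves numbers. With 1,500 cells we have about 250 per mouse before filtering, so a population making up 4 percent would contribute roughly ten per animal. That is modest, but workable for substantial expression differences with full-length libraries. Comparing populations within each mouse absorbs shared animal effects, including much of the variation from oestrous stage, and avoids treating cells as independent replicates.

We should keep a recurring cluster as a third group and compare it with each of the other two, using the mouse as the replicate, just as proposed. Given how the cells were collected, we can be quite confident in describing them as co-expressing cells.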